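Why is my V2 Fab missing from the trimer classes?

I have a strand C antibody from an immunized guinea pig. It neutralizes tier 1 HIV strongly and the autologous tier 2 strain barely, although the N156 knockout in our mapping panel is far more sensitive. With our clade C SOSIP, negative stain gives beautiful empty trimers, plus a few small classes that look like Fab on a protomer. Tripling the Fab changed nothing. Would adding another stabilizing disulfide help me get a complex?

Closing the trimer more tightly could make things worse. Your N156 result suggests that the Fab needs occluded-open Env, where protomers swing outward but remain together, uncovering V2 surfaces. Bound protomers need not mean that it breaks trimers.

Reconstruct those small classes and superimpose them on closed and occluded-open models. If only the closed model clashes, make an N156Q version of your SOSIP, leaving N160 and existing stabilization alone. Losing this glycan loosens the apex and can take complexes from undetectable to obvious.

Test PGT145 binding before affinity purification, since some N156 mutants bind it poorly and give more non-native particles. If binding is weak, use 2G12, assuming your Env binds it. Follow either column with size exclusion, and confirm intact trimers by EM before adding Fab.

Start with 10 µg trimer and 36 µg Fab in 100 µL overnight at 22°C. Dilute, fix for five minutes in 0.08% glutaraldehyde, quench with Tris, concentrate and stain. Also image the parent with Fab and the mutant alone, and check that your protomer reconstruction fits the new map.

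This rests on a few low-resolution structures in which strain also varied, so you may need another Env background.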